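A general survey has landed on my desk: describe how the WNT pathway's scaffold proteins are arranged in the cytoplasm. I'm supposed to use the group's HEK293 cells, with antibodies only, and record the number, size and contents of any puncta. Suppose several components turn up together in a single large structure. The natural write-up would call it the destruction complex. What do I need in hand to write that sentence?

Avoiding overexpression isn't enough here. These cells come with adenoviral E1B-55k, and it herds endogenous AXIN1, APC, DVL2 and tankyrase into big perinuclear bodies. My most convincing picture would be exactly the one it produces.

So I need a channel for E1B-55k. Not every lab gets the same pattern, and some find mostly diffuse staining, so I'll look at about 100 of our cells co-stained with tankyrase. I expect the two to coincide.

That still leaves causation. I'll put in 40 nM siRNA against E1B-55k, with a control alongside, swap the medium a day later, and collect coverslips and lysates at 72 hours. Once the blot shows depletion, I'll redo every measurement. About three quarters of the spheres ought to be gone.

Could I just mask everything beside the nucleus? No, location isn't proof of an artifact, and I could throw away real complexes.

I'll order the antibody and siRNAs and thaw an unrelated line lacking E1B-55k. I'll reserve "native" for structures present in both that line and the depleted cells.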